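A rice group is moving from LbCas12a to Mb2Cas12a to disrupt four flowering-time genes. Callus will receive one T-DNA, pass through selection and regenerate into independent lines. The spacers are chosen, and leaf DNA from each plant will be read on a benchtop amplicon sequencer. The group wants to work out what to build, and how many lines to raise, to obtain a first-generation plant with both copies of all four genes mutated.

First, flank every crRNA with a hammerhead and an HDV ribozyme, join these units by Golden Gate assembly, and transcribe them from a strong Pol II promoter separate from the one driving Mb2Cas12a. The weight of this choice follows from how a plant acquires its genotype.

Edits accumulate during tissue culture. A site ends up wild type if neither allele changes, monoallelic if one does, biallelic if both do, or chimeric if cell lineages differ. The second step is therefore to assign each sequenced site to one of these classes.

A useful plant must be biallelic four times over. If sites behaved independently, each with probability p, the useful fraction would be p⁴. A hypothetical p of 0.95 gives about 0.8, whereas 0.5 gives about 0.06. Shortfalls at single sites thus compound.

One might deduce that a self-processing nuclease and an abundant compact array would push p close to one. In rice that deduction fails: an array with its own strong promoter and only terminal ribozymes can edit poorly. Individual ribozymes also fall short when the guides share the nuclease's transcript. The mechanism is unknown, so performance must be measured on whole constructs.

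Sites in one plant also share an insertion and are not truly independent. Third, then, count the fully biallelic fraction f directly, using at least 30 independent lines per design and the same spacers throughout.

Fourth, n independent lines all fail with probability (1-f)^n. Holding this to 0.05 or less gives n ≥ ln(0.05)/ln(1-f). An f of 0.5 requires five lines, and an f of 0.1 requires 29.

The recommended layout can make most lines fully biallelic with Mb2Cas12a, but evidence is thin and laboratories do not all agree on the best design. Verify f locally, especially if callus grows below 32 °C.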